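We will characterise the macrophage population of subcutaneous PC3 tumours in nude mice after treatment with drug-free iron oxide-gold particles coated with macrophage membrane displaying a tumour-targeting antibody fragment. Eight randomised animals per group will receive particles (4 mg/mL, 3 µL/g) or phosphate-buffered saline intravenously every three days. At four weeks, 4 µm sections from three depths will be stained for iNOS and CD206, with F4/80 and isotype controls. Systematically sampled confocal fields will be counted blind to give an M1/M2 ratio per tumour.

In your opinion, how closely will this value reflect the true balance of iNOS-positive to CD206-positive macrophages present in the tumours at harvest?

If this ratio turned out wrong despite clean controls, I would look first at the particle coating. Macrophage membrane can carry F4/80 and some CD206, and isotype controls would miss this because the staining would be specific. However, each dose is only about 0.25 mg, probably a few percent at most reaches the tumour, and engulfed membrane is degraded. To shift your counts, those remnants would have to make many nucleated cells look convincingly positive. Scattered puncta are much more likely.

The particles might also kill CD206-positive cells selectively. Even extensive killing would leave your measurement valid, though, because the balance at harvest would really have changed. It would matter only if you claimed that individual cells had switched state.

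I expect the value to reflect the true balance closely, within the sampling error of sections from a patchy tumour. Count nucleated F4/80-positive cells so that other cells expressing either marker are excluded, keep thresholds fixed, and record double-positive cells separately. Reporting each population per square millimetre alongside the ratio will show which one moved.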